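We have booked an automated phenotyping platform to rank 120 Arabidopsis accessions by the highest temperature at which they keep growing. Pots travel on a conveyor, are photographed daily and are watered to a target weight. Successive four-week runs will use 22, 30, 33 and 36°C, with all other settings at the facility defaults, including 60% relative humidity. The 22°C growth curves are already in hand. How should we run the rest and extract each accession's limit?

Ask the facility to hold at least 80% relative humidity throughout the 33°C and 36°C runs. Watering to weight replenishes the soil, but seedlings in hot, dry air probably lose water faster than their roots can deliver it. Arabidopsis can grow vegetatively at 36°C in humid air, so the defaults could put your limits perhaps 4°C too low.

Send a logger around the conveyor at rosette height with the heating on, including through the imaging booth. Add humidification wherever readings fall short, then recheck the temperature. At 36°C, 80% gives a vapor pressure deficit near 1.2 kPa, close to that of your completed run. About 73% matches it at 30°C.

Use the same establishment routine for every run, ideally seven days at 17°C. Define each limit as the highest temperature supporting continued leaf production, and report humidity with it. Before accepting a failure, compare humidities at that temperature.

The threshold comes from a single laboratory, so pilot Col-0 at 36°C before loading the whole panel.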